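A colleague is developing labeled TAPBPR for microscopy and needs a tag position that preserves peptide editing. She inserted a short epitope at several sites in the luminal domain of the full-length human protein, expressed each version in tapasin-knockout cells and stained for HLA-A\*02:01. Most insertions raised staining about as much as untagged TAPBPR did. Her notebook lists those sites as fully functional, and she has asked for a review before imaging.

Retest the insertions with the HLA-G transmembrane domain replacing TAPBPR's native anchor and tail. The present assay could pass a tag that blocks binding to folded MHC-I. TN6, a mutant with precisely that defect, also restores A2 in full-length form. Native TAPBPR is largely confined to the ER and Golgi, where it is thought to support incompletely folded MHC-I with looser binding requirements. With the replacement anchor it reaches the cell surface, and TN6 no longer passes.

Her existing results remain useful as evidence of chaperoning. Empty vector is the right reference for them, and a core-disrupted protein would be a helpful negative.

First, she should run wild type and TN6 with both anchors and compute (mutant − vector)/(wild type − vector) from the fluorescence in each format. TN6 ought to stay high when native and drop to around zero when chimeric. Should the chimeric mutant still rescue, her assay cannot certify editing. The contrast is established only for A\*02:01 in one overexpression setting, so other allotypes and endogenous expression need their own checks.

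Next, she should score the tagged chimeras the same way while measuring total and surface TAPBPR. A tag may reduce rescue by altering abundance or location without destroying catalysis.

If every site compromises activity and she wants compensating substitutions, she can mutagenize the chimera's interface and sort for high A2. The best candidates lie at tolerant positions and enrich more than they do with the native anchor. The region beside the MHC-I α2 helix is worth trying.

Finally, she should purify tagged and untagged ectodomains and follow fluorescent peptide loading by polarization. The placeholder peptide should be moderately stable, with little uncatalyzed exchange. Single-exponential fits at several TAPBPR concentrations give apparent rates, and similar slopes against concentration would justify saying that the tag preserves editing.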